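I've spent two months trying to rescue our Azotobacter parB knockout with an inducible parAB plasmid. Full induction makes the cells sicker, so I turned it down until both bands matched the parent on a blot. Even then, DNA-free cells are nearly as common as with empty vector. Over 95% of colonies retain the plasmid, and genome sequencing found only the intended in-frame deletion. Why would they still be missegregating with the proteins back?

Normal ParA and ParB bands don't guarantee normal segregation. My best bet is that the blot matches the parent but individual cells don't. Many inducible systems give a mixture of on and off cells at low induction, and plasmid copy number adds variation. Both too little and too much ParAB disrupt segregation, so a normal average can hide very few correctly dosed cells. Your knockout also retains chromosomal parA, so the ratio of the proteins would shift with each cell's induction.

I'd stop titrating and restore parB at its native locus with a silent marker. A single Tn7 copy under the native promoter might work, but in the related Pseudomonas aeruginosa even a single-crossover integrant with normal-looking protein levels can missegregate. Azotobacter may differ, but judge rescue after the second crossover, confirming that the vector and duplication are gone. It can carry many chromosome copies, so restreak until the deletion allele is undetectable, and compare strains at the same growth stage. Recovery ties the defect to your deletion despite the plasmid's failure.

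Check the plasmid insert for a parS site too, since these can lie within or near parAB. On a multicopy plasmid, one would draw ParB away from the chromosome, and you'd need to remove it or disrupt it silently. Less likely, the plasmid carries a mutation or an interfering tag, or your deletion removed a parS site. Sequence the plasmid if your genome reads didn't cover it.

The quickest test of uneven induction is to put GFP under the same promoter on that backbone and examine single cells at your current inducer concentration. Also induce the parAB plasmid in the parent, where new DNA-free cells would show that it actively interferes.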